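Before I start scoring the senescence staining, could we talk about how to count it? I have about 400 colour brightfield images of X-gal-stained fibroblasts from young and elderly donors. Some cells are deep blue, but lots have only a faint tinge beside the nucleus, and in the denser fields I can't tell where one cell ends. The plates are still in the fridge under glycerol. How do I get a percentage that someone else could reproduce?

I'd counterstain the plates with DAPI and reimage, so you can count nuclei without finding cell edges. Rinse off the glycerol with PBS, stain at 1 µg/ml for 10 minutes, and take paired brightfield and fluorescence images at preset positions, with fixed exposure and white balance.

In CellProfiler or QuPath, isolate the blue by colour deconvolution and measure it in a fixed ring around each nucleus. Let one threshold decide the faint cells, set using proliferating and senescent controls stained alongside, or a blinded subset if you have none. Check the overlays, because heavy X-gal can mask DAPI.

Score at least 300 cells per donor, excluding confluent fields by a preset rule, since crowding itself causes staining. Report one percentage per donor, and have a blinded colleague check 20 fields.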